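How can a working antiviral coating score zero? During long wet contact, bare stainless steel itself greatly reduces the recovery of some viruses, so coated steel may look no better. Inert plastic, run alongside, exposes the steel's contribution. Whenever a reference produces the measured effect, subtracting it removes real signal.

Exercise.

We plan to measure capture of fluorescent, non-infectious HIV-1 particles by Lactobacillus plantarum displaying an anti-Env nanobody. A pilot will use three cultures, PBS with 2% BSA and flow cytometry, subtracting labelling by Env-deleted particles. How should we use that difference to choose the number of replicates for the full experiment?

Solution. Like the steel, the Env-deleted particle is a real surface presumed to do nothing. If it adheres, the pilot will underestimate capture and call for too many cultures, none of which will remove the bias.

On L. rhamnosus, Env-deleted particles can stick more than Env-bearing ones, probably because their producer-cell glycoproteins bind bacterial lectins. Suspect this in L. plantarum too. Here we can try suppressing the unwanted activity as well as measuring it. Pilot both particles on display and empty-vector strains, with and without 50 mM methyl-α-D-mannopyranoside. Background should fall while capture holds, though this species may need another competitor. Then calculate replicates from the size and variability of display minus empty-vector labelling, using Env-bearing particles in the chosen buffer.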